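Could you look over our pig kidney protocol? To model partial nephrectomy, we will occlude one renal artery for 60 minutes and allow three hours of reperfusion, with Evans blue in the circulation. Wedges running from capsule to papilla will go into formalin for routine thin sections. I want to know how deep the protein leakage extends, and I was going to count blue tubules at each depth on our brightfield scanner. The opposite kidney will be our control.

Find out whether your slides can show the leak before committing to that count. In Sprague Dawley rats, after 45 minutes of warm arterial clamping and an hour of reflow, the organ turns dark blue and tubular albumin is widespread, yet leaked dye goes unseen by brightfield in thin fixed sections. Your species and schedule differ, so this needs checking in your tissue.

1. Halve and photograph both kidneys from the first pig. Take corresponding wedges from the blue kidney and its unclamped partner.

2. Cut adjacent sections from each wedge. Leave one unstained, immunostain the next for albumin, and process a third without primary antibody. This comparison matters most, because it holds thickness and tissue location nearly constant.

3. Choose an antibody that recognizes pig albumin. The rat conditions offer a starting point: rabbit monoclonal primary at 1:1000 in 10% goat serum overnight at 4 °C, then peroxidase-linked secondary at 1:400 for 50 minutes, five minutes of diaminobenzidine (DAB) and one minute of hematoxylin.

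4. Quench endogenous peroxidase before applying the antibodies, and add a DAB-only slide of injured kidney. Hemoglobin can produce brown by itself.

5. Once the controls look right, count the percentage of tubules at each depth with brown lumens or diffusely stained cells. Leave out faint vessel staining and small absorption droplets.

6. Count blue tubules in the same fields of the unstained neighbor. Accept the dye count only if it reproduces the specific albumin pattern.

Even in rats, immunostaining is a workable choice without having been shown better on matched sections. It will tell you how deep albumin lies, but not its route or time of entry.

Budget for albumin staining as your depth map, and keep Evans blue for the gross photographs and for seeing where blood returned.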